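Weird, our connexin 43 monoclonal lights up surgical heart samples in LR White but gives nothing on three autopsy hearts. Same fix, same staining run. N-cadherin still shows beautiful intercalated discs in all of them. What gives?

My bet is postmortem change in Cx43 itself. It dephosphorylates and leaves the discs within minutes to hours of ischemia, and then degrades. N-cadherin is much more stable, so it shows that the discs survived without vouching for Cx43.

Check your clone's epitope first. If binding depends on phosphorylation, the protein could be present but invisible. The quickest test is a phosphorylation-independent total Cx43 polyclonal on autopsy and surgical sections together, with N-cadherin marking the discs. Include another Cx43 clone or two, since one monoclonal can fail on resin-embedded autopsy tissue while others still label the protein. That may not hold for Cx43, but restored labeling would tell you. Look along the lateral membranes too. If one works on the surgical samples and all three autopsy hearts, switch antibodies for the whole study.

The other candidate is masking, if the autopsy samples sat longer in the same fixative. Check the records and try Tris-EDTA at pH 9 for 10 minutes at 95°C, using well-dried sections on coated slides so they stay put.

If other antibodies and retrieval both fail, blot any frozen tissue for total Cx43. A collapse into the fastest migrating band suggests dephosphorylation, while loss or fragments suggest degradation, which retrieval won't rescue. You'd then need hearts with shorter postmortem intervals. Holding pieces of your next surgical sample for 0, 2, 6 and 24 hours before fixing will show what delay you can tolerate. Until then, don't interpret the blanks as disease-related loss.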